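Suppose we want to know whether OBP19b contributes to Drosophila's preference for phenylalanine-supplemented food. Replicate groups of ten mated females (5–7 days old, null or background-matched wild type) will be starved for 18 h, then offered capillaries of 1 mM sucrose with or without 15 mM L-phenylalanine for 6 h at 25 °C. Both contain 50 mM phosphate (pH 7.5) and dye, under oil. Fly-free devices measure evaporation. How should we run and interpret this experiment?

Run it as designed, and take a reproducibly weaker preference in the null as evidence that OBP19b contributes to choosing phenylalanine-supplemented food.

Sucrose could alter how phenylalanine tastes, but 1 mM is only weakly sweet to flies and is the same in both capillaries for both genotypes. It is unlikely to swamp the amino acid or create a preference itself, so phenylalanine remains the basis of the choice.

Use roughly 12–20 groups per genotype across several days, testing both genotypes together and alternating capillary positions. Subtract each solution's evaporation, then calculate the preference index for each group as (supplemented intake − unsupplemented intake) / total intake. Treat the group as the replicate, compare genotypes directly with day as a blocking factor, and report total intake alongside preference.

If wild type prefers phenylalanine, a null index near zero suggests that OBP19b is required, while an intermediate index suggests a partial contribution. Similar positive indices with narrow confidence intervals mean that it is dispensable under these conditions. Restoring preference by re-expressing OBP19b would confirm the assignment.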